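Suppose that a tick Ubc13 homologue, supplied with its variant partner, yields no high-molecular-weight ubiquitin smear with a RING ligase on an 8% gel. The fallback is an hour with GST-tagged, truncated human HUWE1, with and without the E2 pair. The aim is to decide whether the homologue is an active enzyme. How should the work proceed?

The fallback removes whole proteins to test one chemical step. Whatever they contribute just by being there will then pass for catalysis. Similarly, in malaria parasites, a candidate gene activator can get credit for expression driven by TetR, the DNA-binding protein to which it is fused.

Here the uncounted contributors are the body of the E2 and its noncatalytic partner. On scant evidence, this HUWE1 fragment can smear with an unchargeable variant, so an inactive homologue might pass.

A clean no-E2 lane cannot certify transfer. Test charging without partner or ligase, using 300 nM E1, 2.5 µM E2, 20 µM ubiquitin and 5 mM ATP with magnesium for up to ten minutes. Seek a reducible 8.5 kDa shift. Then run ligase assays with and without partner, on gels that resolve monoubiquitination and free di-ubiquitin. Call the homologue active when it charges and its products disappear on substituting a matched cysteine-to-alanine mutant.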